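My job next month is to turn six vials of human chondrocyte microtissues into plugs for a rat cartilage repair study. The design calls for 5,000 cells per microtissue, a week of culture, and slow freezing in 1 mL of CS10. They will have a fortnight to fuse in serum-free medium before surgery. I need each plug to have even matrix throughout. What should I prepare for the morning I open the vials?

I should prepare three serum washes at 37 °C. Each thawed vial goes into 10 mL of DMSO-free 90% serum, then five minutes each in 50% and 10%, then serum-free medium. Skipping these kills surface cells, even with CS10, and leaves weaker matrix with lasting glycosaminoglycan-poor seams. A decent overall viability count would hide that from me. The killer could be leftover DMSO or perhaps the sudden loss of external protein, but I needn't settle that to benefit. All six vials get the full series.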